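Sampling the medium around brain organoids is meant to reveal whether they convert the thyroid hormone T4 into T3. Young organoids can release no detectable T3, although their disrupted tissue makes it readily. The intact cells possibly retain or destroy the product.

Coral toxicity tests commonly look for bleaching or death. Yet the solvent dimethylformamide can, by an unknown mechanism, make one coral expel digestive threads at doses that cause neither. Both methods demand something beyond the process they are supposed to detect.

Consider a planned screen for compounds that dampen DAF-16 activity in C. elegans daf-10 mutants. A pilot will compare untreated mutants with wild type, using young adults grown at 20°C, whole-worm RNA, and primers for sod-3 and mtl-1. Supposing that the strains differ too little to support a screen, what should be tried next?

Induction of these genes is an extra demand, like hormone release or bleaching, and its absence could get a useful strain discarded. Indeed, daf-10 young adults induce neither, although their longevity and pathogen resistance largely require daf-16. The reason is unknown. Running the reaction in disrupted tissue with the product protected rescues the organoid assay, but here, as with coral, the endpoint must change.

The mutant's DAF-16-like signature is chiefly a fall in repressed targets. Repeat the pilot in biological triplicate on identical bacteria with dod-24, dod-17 and C32H11.4, expecting about a quarter of wild-type levels. Score the induced candidate sodh-1 separately. Because DAF-12 also contributes to that repression, test the daf-10 effect in daf-16 and daf-12 null backgrounds. Screen only with markers whose change diminishes significantly without daf-16.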